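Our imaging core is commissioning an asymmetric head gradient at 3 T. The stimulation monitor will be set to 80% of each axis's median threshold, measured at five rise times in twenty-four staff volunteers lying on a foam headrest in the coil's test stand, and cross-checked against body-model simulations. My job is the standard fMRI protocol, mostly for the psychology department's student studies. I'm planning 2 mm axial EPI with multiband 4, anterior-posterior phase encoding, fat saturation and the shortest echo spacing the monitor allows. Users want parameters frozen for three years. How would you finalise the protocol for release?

Most of your protocol is conventional. Multiband 4 at 2 mm is reasonable with a suitable receive array, fat saturation is appropriate, and anterior-posterior encoding gives familiar, correctable distortion. An asymmetric gradient has additional concomitant fields, but compensating for those belongs to ordinary commissioning. The choice I would question is taking the shortest echo spacing the monitor allows.

A limit at 80% of the median does not give everyone a 20% margin. If individual thresholds have a standard deviation of 15 to 20%, roughly one person in six to ten would feel stimulation at that limit. That spread is my assumption, and your volunteer data can check it. Five rise times should define the curve adequately, and simulations can catch gross errors, but neither establishes how your participants will fare. Students are probably younger than the staff, and may have different thresholds. The receive coil may also place their heads and shoulders differently from the foam headrest, which matters where the fields change so steeply.

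EPI would hold the readout axis near that limit for minutes at a time. The likely risk is tingling or twitching that causes movement, distraction and withdrawals, and you would be fixing it in place for three years. Meanwhile, the last bit of speed buys little. Lengthening the spacing by 10% adds about 10% to distortion and only a few milliseconds to the readout, which should still fit an echo time near 30 ms.

I would keep your other settings and lengthen the ramps and echo spacing until predicted stimulation is about 80% of the monitor limit, staying outside the coil's forbidden resonance bands. Before freezing it, run a full-length session on about twenty consenting students in the actual receive coil, asking about sensation after each run. Release that version if it is comfortable, and ease the ramps further if anyone reports twitching or distraction.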